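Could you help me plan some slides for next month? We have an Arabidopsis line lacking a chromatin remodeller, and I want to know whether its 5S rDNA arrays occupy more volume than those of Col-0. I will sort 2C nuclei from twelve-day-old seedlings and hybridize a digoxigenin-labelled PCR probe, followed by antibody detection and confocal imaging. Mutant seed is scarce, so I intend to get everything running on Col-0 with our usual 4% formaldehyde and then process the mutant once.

Spend some of that mutant seed on a fixation pilot. Formaldehyde can suppress FISH detection in one genotype while the other looks excellent, and a high copy number is no guarantee against this. Working only on Col-0 could leave you with blank mutant slides. Partial loss could also mislead you, because measuring just the surviving bright spots may exclude the most decondensed arrays.

1. Divide seedlings of each genotype among 0.1%, 0.3% and 1% formaldehyde. Multiply the final volume by the desired concentration and divide by the stock concentration. For 10 mL, that gives 62.5, 187.5 and 625 µL of 16% stock.
2. Fix all six samples for 30 minutes under vacuum at the same temperature. Sort, hybridize and image them in parallel.
3. Record the proportion of intact nuclei with any specific signal. Take forward one concentration at which that proportion is high and similar in both genotypes and the DAPI outlines are whole. This is the decision that matters most.
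4. If the mutant shows nothing, test the probe on its chromosome spreads, fixed in 3:1 ethanol and acetic acid. Labelled spreads exclude loss of the target and implicate the preparation, so move to less formaldehyde.
5. Check that lightly fixed Col-0 retains its normal 5S foci. The mutant could still suffer damage of its own, so compare nuclear dimensions and shape before and after hybridization in each line.
6. Run the main experiment with identical fixation for both, and present signal volumes together with detection rates.

I include 0.1% because it is a useful starting value for Marchantia lamina mutants. The evidence is qualitative and covers a single repeat, so your pilot may favour another concentration. Repeat the pilot if you switch to directly labelled oligos, which may tolerate more fixation. None of this calls for changing your protein immunostaining protocol.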